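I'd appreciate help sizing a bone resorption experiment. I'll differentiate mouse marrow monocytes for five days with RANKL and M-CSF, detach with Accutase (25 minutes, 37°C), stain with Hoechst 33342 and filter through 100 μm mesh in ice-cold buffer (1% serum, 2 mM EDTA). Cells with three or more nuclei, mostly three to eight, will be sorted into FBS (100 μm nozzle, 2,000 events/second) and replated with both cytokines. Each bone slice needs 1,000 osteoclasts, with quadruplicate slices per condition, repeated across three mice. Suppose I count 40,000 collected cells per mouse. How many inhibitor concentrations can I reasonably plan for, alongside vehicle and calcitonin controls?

Each condition takes four slices of 1,000 cells, or 4,000 cells per mouse. A yield of 40,000 therefore covers ten conditions on paper, which means two controls and eight concentrations with nothing spare. Each mouse supplies its own complete series.

Sorting damage would shrink that budget if a large share of the collected cells could no longer attach and resorb. However, mouse osteoclasts with three to eight nuclei round up to very roughly 20–40 μm in suspension, comfortably below the nozzle diameter. The fragile giant cells are a small part of your population, and a 100 μm nozzle runs at fairly low pressure. Collected into serum and replated with both cytokines, these cells should resorb bone, and any modest loss is shared by vehicle and treated slices.

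An ordinary allowance of about 20% for spinning, counting and pipetting leaves 32,000 cells, enough for eight conditions. Plan on six inhibitor concentrations plus vehicle and calcitonin, using 32 slices per mouse and 96 in total.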